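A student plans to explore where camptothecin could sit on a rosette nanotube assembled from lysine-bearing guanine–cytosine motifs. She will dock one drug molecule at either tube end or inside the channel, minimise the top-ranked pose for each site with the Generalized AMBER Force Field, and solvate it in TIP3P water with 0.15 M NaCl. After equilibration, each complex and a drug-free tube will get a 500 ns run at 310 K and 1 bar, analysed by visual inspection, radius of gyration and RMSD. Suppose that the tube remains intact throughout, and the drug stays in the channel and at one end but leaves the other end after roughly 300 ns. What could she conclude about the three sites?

I'll start by setting the escape time beside the run length. Unbinding is a random event, and 300 ns is very close to 500 ns. If both ends were identical, one escape in 800 ns of bound time would suggest a lifetime of very roughly 800 ns. Each end would then retain its drug about half the time, making one departure and one survival the commonest outcome. Both ends offer similar flat rosette faces for stacking, so I find that quite plausible. Even a twofold lifetime difference represents only about 0.4 kcal/mol in barrier height.

Next I wonder whether staying in the channel means strong binding. The bore is roughly 1 nm across, comparable to camptothecin's length. A free molecule would diffuse a few nanometres within nanoseconds, but a snugly confined one could take far longer than the run to escape, even from an unfavourable site. Docking it inside also bypasses any entry barrier.

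I would conclude that the tube tolerates all three placements in this model, and that each pose can persist for hundreds of nanoseconds. She cannot rank the sites or call one end stable and the other unstable. That would require binding free energies, for example from umbrella sampling, or enough escapes to compare lifetimes.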